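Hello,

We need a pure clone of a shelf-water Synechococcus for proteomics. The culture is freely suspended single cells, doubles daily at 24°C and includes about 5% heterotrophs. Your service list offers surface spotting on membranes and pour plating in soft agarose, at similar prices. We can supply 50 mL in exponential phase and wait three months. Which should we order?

Hello,

Clumping is the usual fear when cloning, but your cells are already dispersed.

What separates these options is whether the founder shares a continuous watery space with other organisms for weeks. Where it does, an initial gap offers little protection against anything that swims. This is probably why pour-plate colonies so often contain heterotrophs. Yet complete solitude has a cost, because isolated cells often need chemical support from other species.

In a pour plate, your 5% could therefore both sustain the colonies and contaminate them. You might wait six weeks for a line that still adds foreign proteins to your samples.

Please order membrane spotting, with live helpers underneath. Its advantage hasn't been quantified and some strains fail, but it addresses both difficulties. We put Henriciella at 100,000 cells/mL into 0.3% seawater agarose containing Pro99 nutrients, 1 mM sulfite and 6 mM bicarbonate. A 0.2 µm filter, placed at the last moment, keeps them below while dissolved substances cross. Each filter receives twelve 10 µL spots, at an average of 5, 2.5 or 1.25 of your cells per spot. We leave the dishes open in the hood for 30–60 minutes, until no liquid remains for contaminants to swim in.

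Colonies should take four to six weeks. We'll report how closely their number matches the input, as evidence of single-cell origin, and send only picks that pass a three-day marine broth test and SYBR microscopy. Please repeat both at your harvest volume.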